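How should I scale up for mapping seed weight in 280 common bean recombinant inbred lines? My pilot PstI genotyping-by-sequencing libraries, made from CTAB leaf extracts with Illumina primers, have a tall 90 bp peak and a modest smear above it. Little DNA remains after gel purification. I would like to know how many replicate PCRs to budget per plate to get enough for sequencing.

Whole-leaf extracts carry mitochondrial DNA into PCR, where Illumina primers apparently anneal to it partially. In bean, that is the likely source of your dimer-like 90 bp product, which competes with the library. Extra reactions would repeat the competition, so fix it before budgeting. Suspend ground leaf in buffer containing 0.5% Triton X-100 to dissolve organelles, spin at 200 g for 10 minutes, and extract the nuclear pellet. Amplify with two-step PCR, annealing and extending at 72°C with sufficiently long primers. Confirm that the peak shrinks before gel purification, then budget from the new yield.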